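What a reagent cannot reach, it cannot act on, and some samples are much harder to get into than others.

Take the purification of large complexes from bacterial envelopes. Add a wall-digesting enzyme only to intact cells, and your product may be buried in wall-binding proteins, probably carried along on poorly accessible wall fragments. Expose the wall with detergent before digesting, and it comes out cleaner.

Or take RNA from sputum. Bacterial DNA survives a column designed to remove it, probably because it is still inside bacteria that the gentle buffer never broke. Shake the sample with ceramic beads beforehand, and the column does its job.

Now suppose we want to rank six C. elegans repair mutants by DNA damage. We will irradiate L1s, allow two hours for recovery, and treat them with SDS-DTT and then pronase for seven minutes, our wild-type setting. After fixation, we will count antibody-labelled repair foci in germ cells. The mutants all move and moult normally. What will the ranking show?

Notice that we have standardised the attack on a barrier without checking that it gives way, and sealed samples escape whatever comes next. Our antibody is in the position of that enzyme or that column. A mutant that stays sealed would show few foci, and we might call it undamaged, or unable to recruit repair proteins. The ranking could partly reflect digestion.

Normal appearance is no assurance. Some strains are ready at 7 minutes, others require 15–30, and the odd one holds out beyond that. We don't know why, so genotype won't guide you. And we can't use beads, because we need the cells in place. So put a microlitre or two from every tube under the microscope every few minutes. When fragments and single cells start to multiply, stop that tube with serum-containing medium. Leave any strain still whole at 30 minutes out of the ranking.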